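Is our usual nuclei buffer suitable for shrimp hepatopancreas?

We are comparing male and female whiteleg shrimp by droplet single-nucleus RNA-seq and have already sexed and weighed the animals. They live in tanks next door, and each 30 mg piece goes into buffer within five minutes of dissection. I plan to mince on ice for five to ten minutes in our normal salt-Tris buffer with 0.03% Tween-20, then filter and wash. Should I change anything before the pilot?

Best answer: Dropping the Tween just because this is hepatopancreas could leave many nuclei inside intact cells. Detergent becomes a problem when the organ has been frozen, since thawing in buffer frees the nuclei and exposes them to attack. Your tissue goes straight from dissection into buffer, so no freeze-thaw has opened its cells, and they still need lysing.

Go ahead with your usual 0.03% Tween-20, mincing, filtration and wash. As with any new tissue, stain the pilot and check that the nuclei are free and undamaged before loading.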